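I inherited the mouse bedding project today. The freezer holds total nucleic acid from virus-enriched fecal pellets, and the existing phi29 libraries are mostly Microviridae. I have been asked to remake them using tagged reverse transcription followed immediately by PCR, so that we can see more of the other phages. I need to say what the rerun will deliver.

Reads will come from whatever acquires two tags. Reverse transcriptase can copy single-stranded DNA, and leftover primer could add the other tag during PCR, so I cannot count on the missing second-strand step to exclude Microviridae. I should expect them to dominate again. That would not prove their abundance, because both preparations may favor them. The evidence is slim, inconsistent between labs, and may not extend to mice. I will try a few matched extracts first and check abundance by quantitative PCR on unamplified aliquots.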